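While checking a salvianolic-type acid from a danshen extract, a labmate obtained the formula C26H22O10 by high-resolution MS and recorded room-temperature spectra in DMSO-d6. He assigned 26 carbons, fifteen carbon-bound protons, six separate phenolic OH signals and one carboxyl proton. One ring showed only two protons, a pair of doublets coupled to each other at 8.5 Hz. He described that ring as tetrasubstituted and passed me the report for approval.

Acids of this family can appear too substituted when C–H signals broaden out of sight in DMSO-d6. That concern arises when the assignments leave hydrogens unexplained or couplings without partners. Here, fifteen C–H protons and seven directly observed exchangeable protons supply all 22 hydrogens, so none can be hidden. The carbons are complete, and the two doublets account for each other. There is no reason to add D2O or record warm spectra. I approved the ring as tetrasubstituted, with its two protons ortho to one another.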